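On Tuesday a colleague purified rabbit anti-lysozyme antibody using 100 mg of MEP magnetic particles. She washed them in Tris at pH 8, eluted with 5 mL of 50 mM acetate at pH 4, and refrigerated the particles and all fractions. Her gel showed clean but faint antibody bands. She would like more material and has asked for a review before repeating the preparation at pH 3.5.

Most of her antibody is probably still on the refrigerated particles. Her suspension was 20 mg/mL, where a column-strength eluent tends to give clean product but can release less than one part in five. Moving to pH 3.5 sounds reasonable for a ligand that elutes by charge repulsion, but acetate strength is the more promising change.

She should resuspend the saved particles in 5 mL of 0.5 M acetate, still at pH 4, and mix for ten minutes. Around three quarters should come off, and a second round should bring the total near nine tenths. She should resist using less liquid to get darker bands, because a third of the volume would leave about half bound in one step.

The product will be less pure, so she needs an IgG-specific assay as well as a gel for albumin. Subtracting unbound and wash IgG from the feed gives the denominator for release. Since the benefit is inconsistent across labs, she should confirm it on freshly loaded aliquots spanning 0.05–1 M and use no more acetate than her yield requires.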